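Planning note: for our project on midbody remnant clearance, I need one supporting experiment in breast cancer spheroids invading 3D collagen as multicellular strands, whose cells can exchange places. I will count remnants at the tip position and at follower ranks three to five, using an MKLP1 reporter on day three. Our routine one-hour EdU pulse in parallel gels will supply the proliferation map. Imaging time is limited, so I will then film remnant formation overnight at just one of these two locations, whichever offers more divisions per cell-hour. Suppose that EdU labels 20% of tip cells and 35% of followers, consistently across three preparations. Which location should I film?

We want divisions per cell-hour at a position, and what we have is the fraction of cells in S phase there. If we could convert one directly into the other, followers would win by 35 to 20, or 1.75-fold. Agreement across three preparations makes noise an unlikely explanation, and poor EdU penetration would, if anything, favour the exposed tips.

The conversion works for a population whose members stay in it for the whole cycle and have similar S-phase durations. Our groups, though, are positions that cells enter and leave. A labelled cell still has to finish S phase and pass through G2, which takes several hours, and it can change rank in that time. If exchange were independent of the cycle, it would tend to blur a difference without reversing it. But we cannot assume independence, since migration, cell size and adhesion all vary through the cycle. Cells might replicate as followers, take the lead in G2 and divide there, giving us a tip with little EdU and many divisions. Equally, leaders might drop back before dividing. Both fit our numbers, and repeating the pulse would not separate them.

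Could the day-three remnant counts settle it? They reflect formation, transport and clearance together, and clearance is what we are studying, so we cannot use them as a division rate.

We need a marker closer to the event. Anaphase and telophase are brief, leaving little time to change rank, and we can recognise them from DNA morphology and MKLP1 at the central spindle. They are rare, so we will need many strands, but fixed gels spare us overnight imaging sessions.

Choosing followers from EdU alone carries a real risk of filming the less productive position. We should first score anaphase and telophase figures per cell at both positions in the parallel gels, adding an MKLP1 stain if needed, and film whichever location has the higher frequency.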